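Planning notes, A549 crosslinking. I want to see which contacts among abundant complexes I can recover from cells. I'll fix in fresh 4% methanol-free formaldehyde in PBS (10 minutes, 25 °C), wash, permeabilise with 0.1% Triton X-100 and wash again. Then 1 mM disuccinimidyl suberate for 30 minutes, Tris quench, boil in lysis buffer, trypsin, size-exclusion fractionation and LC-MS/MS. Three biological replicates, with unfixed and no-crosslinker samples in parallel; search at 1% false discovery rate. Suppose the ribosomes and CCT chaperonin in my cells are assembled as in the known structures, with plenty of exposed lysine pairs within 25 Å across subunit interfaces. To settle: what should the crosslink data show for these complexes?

The thing I need to follow is a lysine pair across an interface. It meets formaldehyde first, which also reacts with lysines, so could there be nothing left for the suberate? Much of the chemistry in a ten-minute fixation consists of reversible hydroxymethyl and imine adducts, which decay during washing and permeabilisation. Only some progress to stable bridges. To erase the signal, nearly all the useful lysines would have to remain blocked. Even if half did, roughly a quarter of pairs would survive, which leaves many candidates in complexes this abundant.

Next comes Triton, when the complex could wash away. Fixation should hold most ribosomes and CCT in place while leaving the protein network open to a small reagent. PBS adds no competing amines, and the washes remove free formaldehyde and small cellular amines. Loss is more likely in my unfixed comparison, if I permeabilise that too, particularly for soluble CCT. Some suberate will hydrolyse to give dead-end modifications, as usual, but some will bridge the pair.

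Then the linked peptides have to reach the spectrometer. Remaining formaldehyde bridges could strand them in insoluble material, hinder trypsin or add unsearched mass. Boiling reverses much of that chemistry while leaving the suberate amide bonds intact, so I expect a modest loss of yield. Residual adducts should mainly cause missed identifications, since they do not mimic the linker mass. Size exclusion then enriches the larger, linked peptides, although many will still go unsampled.

I should therefore recover crosslinks from both complexes, including links between neighbouring ribosomal proteins and adjacent CCT subunits, with the large majority fitting the known structures within about 30 Å between alpha carbons. Links within subunits will probably outnumber those between them, and the no-crosslinker samples should give almost none. I will see only a fraction of the eligible pairs, so a missing link will not mean a missing contact.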